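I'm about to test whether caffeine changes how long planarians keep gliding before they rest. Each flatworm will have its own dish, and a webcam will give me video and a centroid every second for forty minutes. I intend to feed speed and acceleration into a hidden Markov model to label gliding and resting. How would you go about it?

Fit it twice, with Gaussian emissions and with Student's t (three degrees of freedom). Gaussians can shred tracks into seconds-long states, as they do in C. elegans, but planarians are untested. Use identical features, pooled covariance and a fixed switching probability near 1/86,400 per frame, then watch the video at switches. If they reflect real brief behaviors, adjust that probability or add states. Otherwise, if both fits fragment, check tracking, then try binning frames or lowering the probability. Keep Gaussians if neither fragments, and take t if only Gaussians do.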